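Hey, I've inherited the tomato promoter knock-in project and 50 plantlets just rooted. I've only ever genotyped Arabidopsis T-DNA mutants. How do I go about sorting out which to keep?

Start with junction PCR, which works much like your T-DNA border PCR. The difference is that each plantlet is a primary transformant that may be chimeric, and most will carry the donor at a random location, so an insert band alone proves little.

Get the donor map and pool two or three young leaves per plant. Test each junction using one primer in the new promoter and one in the genome beyond the homology arm, checking that the latter binds nowhere in the T-DNA. Include a control gene, water, wild type, and wild type spiked with donor plasmid to catch PCR artefacts.

For positives, amplify across the whole site with both outside primers and a long-range polymerase, then sequence the knock-in product. The shorter original allele amplifies preferentially, so a faint upper band is still worth pursuing.

Keep everything with two correct junctions, and hold plants with a single or oversized junction as backups, since a true knock-in can be joined imprecisely on one side. Expect few, possibly none, and discard nothing until the controls work. If all are negative, sequence the cut site in ten plants to see whether the nuclease made indels before transforming again.

Pot up the keepers under a humidity cover and check ploidy if possible, since tomato culture often produces tetraploids. Self them and genotype about 48 seedlings each, looking for both junctions, no original allele and no nuclease transgene. Roughly one in sixteen will qualify from a heterozygote with one unlinked T-DNA.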